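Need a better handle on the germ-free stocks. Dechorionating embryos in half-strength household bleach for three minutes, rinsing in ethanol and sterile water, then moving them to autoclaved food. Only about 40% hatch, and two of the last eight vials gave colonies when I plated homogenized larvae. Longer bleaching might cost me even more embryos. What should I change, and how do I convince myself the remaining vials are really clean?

Don't bleach longer. Three minutes is normally enough, and I'd suspect rough treatment afterward for the losses and carryover or handling for the colonies.

1. Compare hatching of 50 embryos each left untreated, bleached only, and fully processed. If untreated eggs fall below about 80%, use younger, well-mated parents.
2. Move the ethanol before the bleach, using 70% for a minute. Finish with three sterile water rinses and pipette onto moist food, since dechorionated embryos dry out quickly.
3. Use freshly diluted bleach at about 2.5% hypochlorite, checking the label because brands vary. Agitate, and try two minutes if bleach alone reduces hatching.
4. Collect for under 16 hours and wash away yeast clumps and hatched larvae, which shelter microbes. Work in a hood with sterile mesh and tools.

Discard the two positive vials and test each remaining one. Plate homogenized larvae and food on MRS, LB and YPD for five days at 30°C, with one MRS plate at low oxygen. Include conventional larvae and a buffer blank, which reveals contamination introduced during plating.

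Confirm with 16S PCR alongside an extraction blank, remembering that Wolbachia survives bleaching and gives a band. I'd trust vials that pass both tests, and retest each generation. If contamination persists, rear one generation on antibiotics and dechorionate their eggs.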